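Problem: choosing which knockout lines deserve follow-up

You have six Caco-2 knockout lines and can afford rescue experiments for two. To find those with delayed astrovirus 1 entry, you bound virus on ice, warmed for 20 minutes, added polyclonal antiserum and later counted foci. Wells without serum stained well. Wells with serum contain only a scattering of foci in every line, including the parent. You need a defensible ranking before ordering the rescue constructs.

Measure when half the virus escapes your serum in parental cells before ranking anything. Warm for 0, 30, 60, 120, 180 and 240 minutes, holding serum dilution, contact time and temperature constant. At each point, calculate foci with serum divided by foci without. Confirm a value near zero at the start, add earlier or later points as needed, and interpolate where the curve crosses 0.5.

Your sparse wells probably reflect stopping too soon, so a ranking would mostly sort counting noise. Twenty minutes sounds adequate when genome release takes around three quarters of an hour, but half-escape from serum can take around two hours, even though uptake happens first. Use two hours if you cannot run the curve, remembering that support for this value is narrow and your serum may differ.

Repeat all lines at the parental half-time, each normalized to its own serum-free wells. Shortlist those with reproducibly lower fractions. Before ordering constructs, obtain their half-times and check for a similar fold delay in an antibody-free assay, such as neutral red photoinactivation. Compare knockout-to-parent ratios, and never subtract one assay's half-time from the other's.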